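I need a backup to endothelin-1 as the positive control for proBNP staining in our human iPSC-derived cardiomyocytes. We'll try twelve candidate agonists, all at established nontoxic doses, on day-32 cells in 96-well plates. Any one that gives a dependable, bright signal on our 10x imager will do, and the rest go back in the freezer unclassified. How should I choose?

Best answer: Dying cells can stain misleadingly, but your doses take care of that. The job does resemble a hypertrophy screen, where waiting for a downstream signal hides activity that never gets that far. In these cells, compounds that raise NPPA or NPPB mRNA two- to fivefold can go unseen by proBNP staining and morphology.

That does harm when a dark well is taken to mean an inactive compound. You only want one agonist that stains brightly. Some of your twelve may well induce transcripts invisibly, but those would make useless staining controls, so finding them couldn't change your choice.

Use the stain itself. Treat for 24 hours, with brefeldin A for the last three, beside vehicle and endothelin-1. Count cells with perinuclear proBNP, repeat the leaders in independent differentiations, and keep the most consistently bright one.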